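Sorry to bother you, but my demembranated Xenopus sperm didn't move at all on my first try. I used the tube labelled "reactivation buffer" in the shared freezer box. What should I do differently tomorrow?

Make your own buffer, because that tube may contain degraded ATP or none at all. Try 100 mM potassium acetate, 20 mM HEPES pH 7.6, 3 mM magnesium sulphate and 1 mM EGTA, adding fresh 1 mM DTT and 1 mM neutralised ATP.

1. Check that intact sperm swim when diluted into 0.1x MMR. If not, use fresh testis.
2. Extract for about 30 seconds in your buffer with 0.04% Triton and no ATP. Avoid sperm nuclei protocols, which aren't designed to preserve motility.
3. Dilute twentyfold into complete buffer at room temperature and look immediately, testing the old tube alongside.

If both fail, add 10 µM cAMP, then try half and double the Triton. Once they beat, confirm demembranation by leaving out ATP, which should leave them still.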